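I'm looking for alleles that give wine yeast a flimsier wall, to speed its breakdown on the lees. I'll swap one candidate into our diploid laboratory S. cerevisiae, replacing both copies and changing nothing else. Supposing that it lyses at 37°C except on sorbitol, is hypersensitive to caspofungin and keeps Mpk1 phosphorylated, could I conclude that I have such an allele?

Background differences would normally be the objection, but your clean swap answers that.

I'd hesitate because your three assays depend on the same thing. Whatever misleads one such assay misleads the rest, and their agreement feels stronger than it is. Antibody-based maps of where a protein binds DNA can repeatedly miss the same occupied sites, possibly because nearby machinery obstructs capture every time.

Your assays all sense strain on the wall, so you could conclude only that it is stressed. Cells that retain glycerol build up turgor and reinforce their walls. Sorbitol eases that pressure, heat adds stress, and caspofungin blocks the reinforcement. You could therefore select a wall that is harder to digest.

Follow the A600 of washed log-phase cells in water with 150 µg/ml Zymolyase 20T, including the parent and no-enzyme controls. Assay intracellular glycerol in unstressed cells, with fps1Δ as a positive control. Then delete both GPD1 and GPD2 to block glycerol synthesis, since one deletion may not suffice. Claim a wall defect if digestion is faster, glycerol is normal and the deletions bring no relief.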